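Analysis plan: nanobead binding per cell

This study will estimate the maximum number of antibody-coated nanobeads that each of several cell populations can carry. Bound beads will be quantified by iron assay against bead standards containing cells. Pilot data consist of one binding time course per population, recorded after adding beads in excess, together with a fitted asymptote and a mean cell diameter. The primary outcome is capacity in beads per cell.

Capacity will be estimated from successive incubations with fresh beads, continued until loading no longer increases. The pilot asymptotes will be labelled apparent plateaus at their stated doses. Such values can be two- to threefold too low even when most beads remain free, possibly because a small, strongly binding fraction is exhausted first.

Parallel aliquots of a million cells in 100 µL of cold PBS/BSA will receive one to five rounds of 100,000 beads per cell. Each round will last 30 minutes at 4°C, with gentle mixing every 10 minutes, and end with centrifugation (300 × g, 10 minutes) and supernatant removal. Two washes will precede measurement.

We will plot load against round number and report the level beyond which gains fall within replicate error. A series still rising will yield only a lower bound. Antigen-negative cells will track accumulating background. Because support for replenishment is limited, a single incubation matched for cumulative dose and duration will test whether the exchange itself matters. Agreement with a packing calculation will not count as evidence of saturation.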